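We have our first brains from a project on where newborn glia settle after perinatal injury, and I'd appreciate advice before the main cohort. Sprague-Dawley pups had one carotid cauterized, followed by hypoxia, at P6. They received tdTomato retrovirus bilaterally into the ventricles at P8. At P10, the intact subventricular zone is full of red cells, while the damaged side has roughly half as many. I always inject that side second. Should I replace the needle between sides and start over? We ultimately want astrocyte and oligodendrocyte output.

Keep those brains. Alternate the injection order to check delivery, but expect the difference to persist. The insult kills dividing progenitors, which are most of what this virus can label, and the expanding stem cells are probably too few to compensate. Support for this explanation is limited, so check it by counting dividing subventricular cells in P8 littermates and staining for apoptosis after infection.

Treat your current brains as the pilot. Your damaged-to-intact count ratio, R, is about 0.5, so plan on 1/R, or twice, as much damaged tissue to classify equally many cells. Add hypoxia-only shams to validate the intact side.

About three weeks after injection, measure R again in each region, allowing for the amount sampled. A further overall drop suggests poorer survival or expansion. Stain for GFAP and GST-pi, and tally uncertain cells separately.

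Above all, multiply each fate's damaged-to-intact ratio of percentages by that region's final R. If R stays at 0.5, the astrocyte share must more than double to represent more cells. Even then, selective death could contribute to the changed mixture.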